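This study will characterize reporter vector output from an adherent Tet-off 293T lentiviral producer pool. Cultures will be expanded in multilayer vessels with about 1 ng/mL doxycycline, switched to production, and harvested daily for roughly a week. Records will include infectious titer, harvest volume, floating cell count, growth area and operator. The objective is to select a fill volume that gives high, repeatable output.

All vessels in the primary analysis will be induced by medium replacement alone. Rinsing is excluded because it tends to depress and scatter multi-day yields, probably by loosening cells, and could therefore obscure the effect of fill volume. Successive feeds dilute this low dose sufficiently.

Operators will drain gently and promptly add warm, doxycycline-free complete medium at an assigned volume within 0.16–0.24 mL/cm². The 24-hour supernatant will be discarded and replaced. Daily collection and refeeding will run from 48 hours until detachment is substantial.

The primary endpoint will be calculated for each vessel:

Cumulative yield per area = Σ(titer × harvest volume) / growth area.

We will report its mean and spread across replicate vessels, alongside floating cell counts and the number of usable harvests. Early titer will not determine the choice. The selected volume will be confirmed at full scale, allowing for roughly a quarter less yield per area in ten layers than in one.

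Support for omitting the rinse is narrow. Delayed induction in intact monolayers will therefore trigger a replicated comparison with rinsed vessels.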